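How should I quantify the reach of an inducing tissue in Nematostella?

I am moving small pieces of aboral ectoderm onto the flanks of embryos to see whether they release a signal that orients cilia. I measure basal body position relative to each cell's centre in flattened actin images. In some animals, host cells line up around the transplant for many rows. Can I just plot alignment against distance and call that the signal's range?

Best answer: Such alignment can come from a signal, but it can also come from the way a transplant sits. In Clytia, poorly incorporated control tissue can act as an aboral pole, and neighbours propagate that orientation a long way. Protrusions caused by constitutively active Rho can do so without surgery. Your curve might therefore measure the reach of a bump.

Flattened images cannot tell you, so mount animals without compression and take actin stacks deep enough to view from the side. Before opening the basal body channel, compare each transplant with unoperated ectoderm. Set it aside if it sticks out, forms a radial rosette, or has a smooth edge with cells stretched around it.

Make your plot from the remaining flush transplants, counting each animal once. Treat flank-to-flank control grafts identically, and report how many you set aside in each group.

The Clytia evidence is sparse and your species may differ, so analyse the excluded controls to see whether they organise poles. Alignment around flush aboral grafts, absent around flush controls, would support your signal.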